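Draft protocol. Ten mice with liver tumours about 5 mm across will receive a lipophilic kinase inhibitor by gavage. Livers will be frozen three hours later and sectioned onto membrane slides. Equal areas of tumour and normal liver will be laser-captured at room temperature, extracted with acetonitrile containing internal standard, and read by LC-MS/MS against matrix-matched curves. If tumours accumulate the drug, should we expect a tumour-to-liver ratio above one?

Comments. The draft compares two kinds of tissue, but its controls all begin partway through the handling. Analyte that disappears upstream of a control looks as if it had never been there. If one material gives up less of its content than another, that difference passes for biology.

Tumour and liver differ in enzymes and composition, and either might degrade or retain more inhibitor before the extract is measured. Poorer recovery from tumour could hide real accumulation, while poorer recovery from liver could manufacture it. Unequal recovery can occur with a lipophilic amine in rabbit lung, for reasons not established. For your system it is a suspicion, with no predictable direction, so a ratio above one is not assured.

Microdissection may understate the two tissues by factors different enough to swap them, and neither your curves nor your internal standard would show it. Homogenates from the same mice provide the check.

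1. Reserve liver and cleanly trimmed tumour from every mouse for conventional homogenization.
2. Test the inhibitor's stability in both matrices over the intended handling time.
3. For each tissue, estimate f as the geometric mean of the per-mouse ratios of captured to homogenate concentration, with a confidence interval.
4. If recoveries are equal, keep the raw ratio. Otherwise, multiply it by f(liver)/f(tumour), propagating both uncertainties, before asking whether it exceeds one.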